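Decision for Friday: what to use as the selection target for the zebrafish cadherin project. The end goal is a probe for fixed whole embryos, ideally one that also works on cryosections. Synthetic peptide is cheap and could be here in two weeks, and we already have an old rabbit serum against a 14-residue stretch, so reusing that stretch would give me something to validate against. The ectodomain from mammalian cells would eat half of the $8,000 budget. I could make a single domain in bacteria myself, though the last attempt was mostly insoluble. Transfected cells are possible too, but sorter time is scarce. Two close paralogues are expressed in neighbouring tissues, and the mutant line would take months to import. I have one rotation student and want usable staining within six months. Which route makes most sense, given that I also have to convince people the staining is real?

I would buy the mammalian ectodomain. It presents the folded, glycosylated surface and gives a rotation student the best odds. Peptide binders often miss the intact protein, and your serum can serve as a comparison without sharing an epitope, provided it stains embryos. Reusing its peptide would not guarantee a blocking control anyway, since a serum can leave part of even 14 residues free for an aptamer.

1. Order on Friday, asking for 0.5 to 1 mg with a small tag. While waiting, settle fixation, test the serum and clone all three cadherins.
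2. In months two and three, select on protein fixed like your embryos, typically with 4% paraformaldehyde. Keep 1 to 2 mM calcium present in HEPES buffer to preserve the fold. Counterselect on tagged beads and fixed paralogue-expressing cells, which needs no sorter.
3. In month four, screen candidates on fixed cells expressing each cadherin, then on whole embryos and cryosections. Check that excess soluble ectodomain reduces the staining.
4. Spend the last two months showing that staining disappears in F0 crispants with two independent guide sets, appears with mosaic overexpression, and matches the in situ pattern. That makes a strong case without the mutant, though I would start importing it now for publication.

If the protein cannot arrive within about eight weeks, select on fixed transfected cells by washing and pelleting. I would use the peptide only as a cheap side project, if that stretch is exposed and differs in both paralogues, and skip the bacterial domain.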